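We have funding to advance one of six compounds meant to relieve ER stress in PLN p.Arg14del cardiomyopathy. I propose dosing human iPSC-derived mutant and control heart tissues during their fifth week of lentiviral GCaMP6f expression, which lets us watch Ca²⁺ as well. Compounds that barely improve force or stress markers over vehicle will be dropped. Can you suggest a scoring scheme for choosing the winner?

Change the tissues before you score anything. By week five, GCaMP6f will itself have strengthened the mutants and lowered several of their stress markers. Your vehicle group would already be partly treated, and you would be ranking what each compound adds to that treatment. A useful drug could have little left to improve and be discarded.

Run the selection in untransduced tissues, with vehicle-treated mutants and controls in every independent batch. Start at eight tissues per group per batch. Read post deflection on a single rig, holding age, pacing and external Ca²⁺ constant.

From the mean forces, score each compound as (treated mutant − vehicle mutant) / (vehicle control − vehicle mutant). Zero means no benefit and one means full recovery. Assay stress markers in the same tissues.

For Ca²⁺, prepare a parallel GCaMP6f set of both genotypes, with and without compound, and interpret it as drug action on top of sensor expression.

Advance the compound that most consistently restores force and eases stress in the sensor-free set.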